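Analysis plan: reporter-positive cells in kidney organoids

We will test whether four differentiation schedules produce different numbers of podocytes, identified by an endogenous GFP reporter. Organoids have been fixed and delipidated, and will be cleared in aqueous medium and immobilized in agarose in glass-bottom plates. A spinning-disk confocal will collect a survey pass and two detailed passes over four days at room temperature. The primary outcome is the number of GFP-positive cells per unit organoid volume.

Signal preservation. The clearing medium, agarose and liquid in every well will contain 1% (w/w) EDTP (Quadrol) to brighten GFP and slow its loss. Identical microscope settings alone cannot make wells comparable, because repeated passes bleach the reporter and later wells fade while they wait. Either effect could be misread as poorer differentiation.

Validation. Multiday protection rests mostly on qualitative evidence, so spare organoids will first undergo the full schedule with and without EDTP. A third group will be pH-matched to account for its alkalinity. We will record refractive index and organoid diameter. Retention will be (final signal − final background) / (initial signal − initial background), with initial readings taken after equilibration. Wells imaged only at the beginning and end will isolate loss during storage.

Primary analysis. Since some fading will persist, exposure will be kept low and conditions interleaved in the scan order. We will compare cell density between schedules with acquisition time as a covariate. The first well will be imaged again at completion, and any change in its count will be reported.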